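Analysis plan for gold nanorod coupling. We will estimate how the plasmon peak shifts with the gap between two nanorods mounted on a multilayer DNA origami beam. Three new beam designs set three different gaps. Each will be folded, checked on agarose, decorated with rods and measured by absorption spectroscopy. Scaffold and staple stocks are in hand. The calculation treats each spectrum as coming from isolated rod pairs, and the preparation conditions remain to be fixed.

Customary practice would give every beam a multi-day ramp, but warm time after folding appears to promote multimers, whose extra rod contacts could distort the spectra. We will therefore record each undecorated mixture's light scattering after denaturation, cooling 1 °C every 30 minutes. Large intensity rises will define its window, and plateau times will set its dwells. Preparation will comprise 15 minutes at 67 °C, that window alone, and immediate cooling to 4 °C. We expect hours to suffice, but this is not established for every design, so gels and imaging must confirm folded monomers before decoration.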